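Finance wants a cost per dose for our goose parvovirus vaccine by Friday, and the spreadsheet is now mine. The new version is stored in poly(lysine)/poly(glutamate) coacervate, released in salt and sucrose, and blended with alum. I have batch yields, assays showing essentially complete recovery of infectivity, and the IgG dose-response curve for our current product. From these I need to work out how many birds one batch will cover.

Dividing recovered titer by today's dose would be easy, but it would probably overstate coverage. That calculation assumes each infectious unit buys the same IgG. I should expect it to buy less, even from a batch that never got warm, because our process leaves both polypeptides in the product. They could conceal epitopes or displace antigen from alum, so I cannot budget any antigen savings from polylysine's reputation as an adjuvant.

I will enter birds per batch = recovered antigen / (current dose × k), where k is the dose multiple needed to match our present IgG response. I will label k = 1 as optimistic and show larger values purely as scenarios. The evidence is too scant to supply k, and it may not carry over to geese.

To measure it, I will request a pilot comparing several doses of unheated released vaccine with our current product, keeping alum constant. More material also brings more polymer, so raising the dose may never close the gap. I will therefore price a polymer removal step too, marked as unproven until antibody titers support it.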